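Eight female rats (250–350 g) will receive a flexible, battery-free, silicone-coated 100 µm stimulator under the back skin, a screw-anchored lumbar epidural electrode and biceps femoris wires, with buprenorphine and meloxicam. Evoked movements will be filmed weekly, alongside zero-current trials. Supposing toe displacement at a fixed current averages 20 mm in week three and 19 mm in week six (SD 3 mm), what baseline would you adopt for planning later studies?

We have a 1 mm fall over three weeks, which is 5% of the response and a third of the standard deviation. With eight rats, each mean has a standard error of roughly 1 mm, so these figures give us little reason to plan around a decline.

We should ask whether carrying the implant could distort both measurements by restricting activity or changing gait. That would require lasting tethering, discomfort or muscle wasting. A flexible, battery-free device this thin is a very small load for a 300 g rat, and surgical soreness and the analgesics should be well behind us by week three. We are also measuring an electrically evoked movement, which depends less on spontaneous activity than walking does, and the zero-current trials show how much movement occurs anyway. Scar tissue around the electrodes could alter recruitment, but most of it forms early, and the similar means argue against much continuing drift.

We can adopt about 20 mm, or 19.5 mm if we average the two visits, with an SD of 3 mm. That is a reasonable planning baseline for weeks three to six at the same current and electrode placement.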